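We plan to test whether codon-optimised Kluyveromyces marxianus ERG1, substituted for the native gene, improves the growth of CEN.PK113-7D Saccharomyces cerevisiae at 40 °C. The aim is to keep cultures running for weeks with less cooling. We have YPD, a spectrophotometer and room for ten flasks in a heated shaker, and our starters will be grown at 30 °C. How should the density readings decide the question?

Begin with what produces a reading. During exponential growth, density follows OD(t) = OD(0) × exp(μt), where μ is the growth rate. A real flask may also lag at first and level off later. Its 24-hour density therefore blends the inoculum, lag, rate and final yield into one number. To compare strains fairly, we must fix the starting density.

Next, consider the cells' history. A first hot flask measures cells that have just left 30 °C, whereas our question concerns cells that have been living at 40 °C. For this replacement in YPD, the answers differ. There is no detectable density gain in the first two daily passages, but the engineered strain leads from the third through the seventh. Repeating the first day with new starters would never reach that stage. Each hot culture must therefore seed the next, for the parent as well as the engineered strain.

Readings also vary between cultures, so we need replicates. Preculture five single colonies per strain in YPD at 30 °C. Inoculate each into 20 mL of YPD at OD600 0.1, and shake at 200 rpm and 40 ± 0.5 °C.

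Every 24 hours, measure OD600 and reset to 0.1. Since dilution conserves cells, the transfer volume is V = (0.1 × 20 mL) / measured OD600. If a flask were to read 4.0, we would add 0.5 mL of it to 19.5 mL of fresh YPD.

Because an endpoint blends several quantities, an early tie does not demonstrate equal rates, nor does it prove that the cells need to adapt. Readings every 2 to 3 hours in the first passage check for an early rate difference.

Finally, compare the strains at each passage with a two-sided Welch's t-test, which allows their variances to differ. Run seven passages, and judge the replacement by the lead that persists after growth stabilises.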